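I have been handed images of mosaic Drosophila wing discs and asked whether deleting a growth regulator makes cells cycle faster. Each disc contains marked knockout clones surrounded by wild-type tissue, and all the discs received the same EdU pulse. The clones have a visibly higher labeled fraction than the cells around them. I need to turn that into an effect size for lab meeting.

My comparison cells border the clones, and neighbors in a wing disc compete. The clones could look fast because the surrounding cells have slowed. I need parallel discs with neutral wild-type clones, induced identically. Using larvae as replicates, I will estimate two differences in labeled fraction, each with a confidence interval: knockout clones minus neutral clones, and knockout neighbors minus neutral neighbors. The first shows how the knockout cells changed, and the second shows whether my baseline moved. Merely subtracting the control discs' gap would leave those changes combined.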